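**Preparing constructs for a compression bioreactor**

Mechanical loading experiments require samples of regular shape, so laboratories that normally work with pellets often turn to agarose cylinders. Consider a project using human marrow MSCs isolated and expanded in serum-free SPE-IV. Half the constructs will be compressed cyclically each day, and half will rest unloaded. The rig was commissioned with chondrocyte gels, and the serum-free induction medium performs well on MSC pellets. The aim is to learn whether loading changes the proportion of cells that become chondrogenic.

Supply both loaded and resting constructs with 5% SPE-IV for the entire induction. Once dispersed in agarose, MSCs with this history may die within roughly ten days in ordinary pellet medium, and the loss is easily blamed on the rig. Commissioning with chondrocytes does not reveal the risk, since they tolerate the unsupplemented medium. A small share of expansion medium sustains the MSCs without preventing chondrogenesis. Its active component has not been identified, so ITS+ with albumin cannot be presumed equivalent.

**Medium.** Fill every chamber with high-glucose DMEM containing 5% SPE-IV, 1% insulin-transferrin-selenium, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.

**Culture.** Mold 100 µL constructs of 2% low-melting agarose holding 9 million first-passage cells per mL. Renew the complete medium on each of the first three days and at intervals of two to four days thereafter.

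**Survival.** Keep spare unloaded gels in a 24-well plate, with and without SPE-IV. At about day 10, examine them undigested with a live/dead stain, alongside a loaded gel. The 5% dose is a starting value from a single laboratory and needs confirming under load.

**Conversion.** After 21 days, incubate each construct for an hour at 37°C in 500 µL of agarase at 100 U/mL. Label the cells with a fixable viability dye, followed by an integrin α10 antibody. After fixation and permeabilization, label cartilage-specific procollagen IIB. Compare the groups by flow cytometry, using the percentage of live cells positive for IIB, as α10 alone gives an underestimate.

Around half the recovered cells may stain as dead. Recovery itself may cause this, so use the undigested gels to decide whether compression has injured the cells.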